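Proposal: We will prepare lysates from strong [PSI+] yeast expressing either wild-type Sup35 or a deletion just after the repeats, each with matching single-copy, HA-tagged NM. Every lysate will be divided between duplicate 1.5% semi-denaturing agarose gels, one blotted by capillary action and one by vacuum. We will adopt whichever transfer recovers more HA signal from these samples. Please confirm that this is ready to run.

Review: These cells contain a reporter that is built into the structures it reveals, and such reporters can reshape their targets. Here that probably will happen. Tagged NM can abolish this deletion's small increase in aggregate size, even at one copy with the matching mutation. A claim about the deletion would therefore need fragment-free strains first, and any tag should then be full length and checked against them.

But that influence can bias a conclusion only if it bears on the comparison being made. You are comparing two transfers of the same lysate. Whatever the fragment did in the cells is present equally on both gels, so it cannot create a difference between them. Go ahead with these strains, load equal aliquots, image the membranes together and keep the transfer that recovers more signal.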